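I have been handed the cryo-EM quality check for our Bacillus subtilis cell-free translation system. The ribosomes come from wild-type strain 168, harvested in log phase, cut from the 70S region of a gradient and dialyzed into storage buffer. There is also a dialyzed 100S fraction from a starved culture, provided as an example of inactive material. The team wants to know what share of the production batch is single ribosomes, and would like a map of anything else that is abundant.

My first impulse is to box single ribosomes and dismiss any neighbors as crowding, since the gradient already selected for size. But B. subtilis has long-form hibernation promoting factor, and that HPF comes as a dimer. A ribosome holding one half would run at 70S, leaving the other half free to catch a vacant ribosome later. The production batch could contain plenty of real 100S particles, and my tight boxes would score each as two monomers.

So I need to treat both tubes as mixtures.

1. I will screen both in their dialyzed state. Similar-looking images would not necessarily mean that someone swapped the tubes.
2. For a baseline without dimers, I will request ribosomes from an hpf deletion or a mutant missing the C-terminal dimerization domain.
3. I will tally pairs, D, and singles, M, on some images from each tube. The paired share is 2D/(2D+M), and the remainder is single. My report must say that this applies to the grid and may differ in the culture or reaction.
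4. I will compare automatic picks with my marks. Dimers are thin at the waist and tend to be boxed off center, and neither 2D nor 3D classes are sure to remove singles. Manual picking is my fallback.
5. I will require a repeating 30S–30S junction before calling pairs real, while tolerating different rotations about it.
6. I will classify both sets of pairs jointly, tagged by tube, and combine them only if the tags intermingle.
7. For the map, I will softly mask one ribosome or subunit so that its moving partner does not spoil the alignment.

I am extrapolating from thin evidence in another species, with an unproven mechanism. I will therefore send some production material for mass spectrometry to look for HPF, and put some back on a gradient. If a 100S peak appears, the dimers predate the grid.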